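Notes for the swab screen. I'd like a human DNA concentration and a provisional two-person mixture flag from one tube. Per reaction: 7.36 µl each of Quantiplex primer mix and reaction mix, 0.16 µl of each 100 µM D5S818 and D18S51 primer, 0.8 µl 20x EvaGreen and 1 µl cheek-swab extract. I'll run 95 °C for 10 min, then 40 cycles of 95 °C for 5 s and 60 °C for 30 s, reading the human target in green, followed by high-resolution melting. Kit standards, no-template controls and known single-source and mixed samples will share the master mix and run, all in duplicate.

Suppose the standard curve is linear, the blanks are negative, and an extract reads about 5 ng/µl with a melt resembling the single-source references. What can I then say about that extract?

EvaGreen will add to the green signal, and the extra primers and altered cycling could shift Cq values. To bias the concentration, however, they would have to affect extracts differently from standards. Both contain human DNA and share the mix and run, so a common shift is absorbed by the calibration. The linear curve shows that signal still tracks input, and the negative blanks argue against primer dimers or the internal control being read as human DNA.

The melt is a screen, so a small second contribution could go unnoticed. I can report about 5 ng/µl human DNA, provisionally single-source with no mixture flag, and use that concentration to set the STR typing input.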